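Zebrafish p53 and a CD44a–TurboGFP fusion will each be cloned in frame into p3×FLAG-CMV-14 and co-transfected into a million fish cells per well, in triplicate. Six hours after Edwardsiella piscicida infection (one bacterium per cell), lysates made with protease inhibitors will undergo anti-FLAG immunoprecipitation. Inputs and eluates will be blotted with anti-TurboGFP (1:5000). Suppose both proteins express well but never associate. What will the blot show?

The thing to check is which of your proteins carries the tag. Anti-FLAG co-immunoprecipitation was designed for a tagged bait and a prey lacking that epitope, so that the prey can reach the beads only through the bait. Your vector, p3×FLAG-CMV-14, adds a C-terminal 3×FLAG to an insert cloned in frame. Putting both inserts into it gives you p53–FLAG and CD44a–TurboGFP–FLAG, and the antibody will capture each independently.

The fusion would escape this only if you kept a stop codon after TurboGFP, ahead of the FLAG sequence. That is worth checking on your map, but in-frame cloning as you describe it implies that translation continues into the tag. With good expression, direct capture should be efficient and easily detected.

You might also worry that CD44a, as a membrane glycoprotein, could stick to the resin or come down in incompletely solubilised membranes. That can give some background, but with adequate detergent and washing it should be small beside direct antibody binding. More stringent washes or FLAG peptide elution would reduce that background while leaving the main problem intact.

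You should therefore see a TurboGFP-positive band in both the inputs and the eluates, even though the proteins never associate. It will run at the size of CD44a plus roughly 30 kDa for TurboGFP and the tag, possibly higher or smeared through glycosylation. It will appear with or without infection, and also if you leave out p53–FLAG entirely.

To test the interaction, move CD44a–TurboGFP into a vector without FLAG, or put a stop codon before the tag. Include the fusion with empty FLAG vector, and p53–FLAG with TurboGFP alone, and blot for FLAG to confirm bait recovery. Non-interacting proteins should then give a TurboGFP band in the input and little or none in the eluate.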